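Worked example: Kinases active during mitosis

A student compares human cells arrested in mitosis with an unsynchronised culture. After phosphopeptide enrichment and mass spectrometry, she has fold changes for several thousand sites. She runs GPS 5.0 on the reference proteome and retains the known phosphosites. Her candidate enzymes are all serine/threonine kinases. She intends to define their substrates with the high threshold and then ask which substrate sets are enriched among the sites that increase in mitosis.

Before accepting a strict threshold, consider whether it could make the substrate sets more alike. This happens when several models award their best scores to the same sites, so that tightening strips away the sites that distinguished them. Within GPS 5.0, that behaviour belongs to the tyrosine kinase models, where even distantly related enzymes converge as the false-positive rate is lowered.

The student's candidates are serine/threonine kinases. On human data, these GPS models move in the familiar direction and overlap less as the threshold tightens. Her plan is therefore sound.

She should apply the high threshold, which for this class is a 2% false-positive rate, and confirm that enough of her measured sites remain in each set. She can then test enrichment, using all quantified serine and threonine sites as the background and correcting for multiple testing. As in any such analysis, kinases that still share about half or more of their combined sites are best reported together. An enriched set nominates a kinase for experimental follow-up, since the assignments remain predictions.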